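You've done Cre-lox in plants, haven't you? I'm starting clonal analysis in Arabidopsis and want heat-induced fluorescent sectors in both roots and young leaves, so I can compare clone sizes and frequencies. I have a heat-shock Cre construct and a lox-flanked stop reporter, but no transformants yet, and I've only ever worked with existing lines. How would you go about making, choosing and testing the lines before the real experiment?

I haven't done bench work myself, but I'd establish the reporter and Cre lines separately and then cross them, so you can pair one good reporter with several Cre insertions. Allow roughly nine months to a year.

1. Check the constructs. They need different selection markers, and the reporter needs a promoter active in both organs, such as UBQ10, since 35S can be patchy. A nuclear fluorophore makes counting cells easier.
2. Floral dip Col-0 using Agrobacterium GV3101 in 5% sucrose with 0.02 to 0.05% Silwet L-77. Collect 20 to 30 independent T1 plants per construct.
3. Keep lines segregating 3:1 in T2, and identify homozygotes in T3. Check reporter copy number by qPCR or digital PCR, because one locus can contain tandem copies that complicate excision and encourage silencing.
4. Cross three or four lines of each, starting in T2 to save time. Reject combinations that make frequent sectors without heat.
5. Test whether each reporter can light up everywhere. Induce strongly, then recover progeny that inherited the excised allele. They should fluoresce throughout roots and leaves, or you could mistake silencing for low clone frequency.
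6. Titrate induction on seedlings about four to seven days old. Try sealed plates in a 37°C water bath for 5, 10, 20 and 40 minutes, with unheated controls. Aim for well-separated clones, and image at one to two days and again at three to five.

Calibrate roots and leaves separately, since they may respond differently to heat. Raw frequencies will partly reflect that, so normalise to the cells present at induction and compare sizes after equal intervals. Keep growth conditions near 21°C to limit background, and confirm the result with a second independent combination.

If time is short, transform Cre into an established lox reporter, or request a published heat-shock sector line. If every Cre line leaks, a heat-inducible Cre fused to the glucocorticoid receptor adds dexamethasone as a second control.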